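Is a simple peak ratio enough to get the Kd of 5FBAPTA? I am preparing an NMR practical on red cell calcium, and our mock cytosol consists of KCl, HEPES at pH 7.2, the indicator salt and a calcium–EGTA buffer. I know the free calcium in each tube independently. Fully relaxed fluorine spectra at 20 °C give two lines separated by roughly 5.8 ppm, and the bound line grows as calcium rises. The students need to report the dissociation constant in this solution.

Yes, the ratio is enough for these tubes. Two lines give an incomplete inventory when the indicator is in real red cell cytosol, where some of the calcium complex is believed to stick to hemoglobin. Roughly a third of the chelated calcium can then go unseen at 20 °C. Anyone measuring uptake in those cells should wash and lyse them, acquire at 37 °C, and assign the wide resonance around 7.3 ppm to the bound total. Your recipe includes no protein, so that species cannot form.

Have the students integrate the free line, F, and the bound line, B, and calculate Kd = [free Ca²⁺] × F/B for each tube. They can also plot B/F against free calcium, which should give a straight line through the origin with a slope of 1/Kd. Tubes in which both lines are strong will give the most precise ratios.

Ask them to state the temperature, pH and ionic strength with their answer, because the constant applies to the conditions in which it was measured.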